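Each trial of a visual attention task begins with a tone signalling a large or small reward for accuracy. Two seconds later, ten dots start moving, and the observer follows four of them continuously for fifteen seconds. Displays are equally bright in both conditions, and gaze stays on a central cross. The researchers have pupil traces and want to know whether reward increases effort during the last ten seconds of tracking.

The effort of interest is sustained, and it starts five seconds before measurement does. Model the pupil as approaching a new level A with a lag τ of roughly a second, so that its change after time t is A(1 − exp(−t/τ)).

When effort begins just before a predictable target, t is small, little of A has appeared, and dilation rate is the better measure. Here t is at least five seconds, so the change is practically A itself.

Average pupil size over those ten seconds, subtract the pre-tone baseline, and compare rewards within observers.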